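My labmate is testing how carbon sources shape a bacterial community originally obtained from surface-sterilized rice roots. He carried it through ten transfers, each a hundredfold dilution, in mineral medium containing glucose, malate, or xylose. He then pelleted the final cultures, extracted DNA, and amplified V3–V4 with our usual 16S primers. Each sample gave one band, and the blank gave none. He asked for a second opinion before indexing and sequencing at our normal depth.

He should index the products and sequence them as planned. The deciding detail is the ten transfers in mineral medium, which diluted any rice DNA to nothing of consequence. His pellets consist of microbes that grew in the flasks.

My advice would differ if he had extracted the roots themselves. Plant DNA would then dominate, and his primers could spend nearly the whole run on plastid and mitochondrial rRNA genes. He would need to sequence a pilot using chloroplast-discriminating V5–V7 primers and size selection. That approach works very well in some labs and tissues and poorly in others, so it must be checked on the material at hand. Persistent host reads would call for blocking oligos in the first PCR, matched to the offending organelles and capped with 3′ C3 spacers.

Here those oligos would have nothing to block. He should sequence the blank too, confirm from the taxonomy table that the reads are bacterial, and check that rarefaction curves flatten. With one protocol across all flasks, he can then compare the carbon sources.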